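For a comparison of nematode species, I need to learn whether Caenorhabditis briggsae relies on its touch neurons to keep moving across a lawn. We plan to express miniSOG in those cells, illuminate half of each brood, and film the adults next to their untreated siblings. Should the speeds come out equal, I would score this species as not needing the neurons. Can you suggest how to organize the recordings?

Record the baseline first. In C. elegans, touch-neuron miniSOG carriers can crawl poorly in the dark, though that is based on one strain and results differ among labs. Your C. briggsae line could be normal or impaired, and equal sibling speeds would not tell you which. Film dark carriers, transgene-free siblings and wild-type C. briggsae together, all undisturbed hermaphrodites on food. When all three agree, proceed with ablation and include illuminated noncarriers. If dark carriers are slower than either reference, leave the species unscored and test another line or acute silencing.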